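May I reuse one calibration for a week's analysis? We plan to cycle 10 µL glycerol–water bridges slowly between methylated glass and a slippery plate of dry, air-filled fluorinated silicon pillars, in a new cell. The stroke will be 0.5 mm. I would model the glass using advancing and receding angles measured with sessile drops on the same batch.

Pairing a slippery surface with a plain one raises the question of whether something can pass between them. When the slipperiness comes from infused oil, that oil can travel over the bridge and roughly double the angle range on the glass, probably by forming a pinning ridge.

That requires a supply of mobile oil, and your pillars hold only air. The dry angles therefore apply. Measure them with the same glycerol–water mixture and use them throughout the week. Model the glass contact line as pinned between those limits, and as moving when either is reached.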